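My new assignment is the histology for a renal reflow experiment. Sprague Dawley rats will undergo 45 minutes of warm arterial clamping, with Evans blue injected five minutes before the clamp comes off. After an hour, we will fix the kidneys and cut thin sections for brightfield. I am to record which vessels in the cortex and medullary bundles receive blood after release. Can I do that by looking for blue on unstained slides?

A rushed tally of every vessel packed with red cells would overstate reflow, because some of those cells could have been sitting there since clamping. I need the color to tell them apart. Blue red cells mark blood that arrived after the injection.

Is there any reason to distrust that color in a thin fixed section? There would be if I were mapping leak into tubules. Escaped Evans blue is invisible by brightfield in this preparation, even from a deeply blue kidney, and for that job I would use albumin immunostaining. But my score sheet asks only about vessels, where the dye remains prominent.

So the dose stays at 50 mg/kg in 1 mL of saline, given intravenously. I'll include nonischemic kidneys exposed to dye, which should show blue vessels against pale cortex. I'll leave the sections unstained so that no counterstain competes with the tracer, and sample the same zones in every animal.

I will go ahead and score each vessel for blue blood.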